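A fly physiologist would naturally assume that Gal4, the driver used to express a transgene in muscle, is neutral. Yet the driver alone shrinks responses to packets of transmitter, for unknown reasons. Comparison with wild-type larvae wrongly assigns that change to the transgene.

Similarly, acid and base fed into a shallow well to control a surfactant create vortices even when no surfactant can form, possibly through buoyancy. In both cases, the means of delivery produces part of the result.

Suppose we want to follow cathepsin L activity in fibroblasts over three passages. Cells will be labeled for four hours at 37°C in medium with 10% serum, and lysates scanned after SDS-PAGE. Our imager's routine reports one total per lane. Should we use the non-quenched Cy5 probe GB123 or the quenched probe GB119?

A lane total likewise pools cargo and carrier effects. The reactive warhead is the cargo, while the dye and scaffold accompany it as the driver and feeds do. Whatever they label independently will exaggerate activity and mask proportional changes.

The analogies cannot choose the probe, but its known behavior can. GB123 strongly labels serum albumin near 66 kDa, as does its inactive amide analog GB125, and the association survives the gel for unknown reasons. GB119 gives only a weak band, apparently because albumin does not release its quencher.

Choose GB119 at 1 µM, since its poor detection of cathepsin B costs nothing here. Weak background still contributes, so override the routine and measure the cathepsin L band alone. Confirm that an hour's pretreatment with 50 µM JPM-OEt suppresses it and that GB125 does not label it.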